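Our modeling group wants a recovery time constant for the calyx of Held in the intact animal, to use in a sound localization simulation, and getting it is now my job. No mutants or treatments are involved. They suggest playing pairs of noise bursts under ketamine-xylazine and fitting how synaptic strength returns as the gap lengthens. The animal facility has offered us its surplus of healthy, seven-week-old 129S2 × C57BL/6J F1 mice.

The F1 background is what catches my eye. Principal neurons in that cross fire about twice as fast in silence as those of C57BL/6J, and sound produces almost no extra depression, probably because ongoing activity has already drawn the synapse down. With so little dip to recover from, I would be fitting an exponential mostly to noise.

I will request C57BL/6J mice aged 30–60 days instead, verify their hearing, and concentrate on cells with spontaneous rates under 20 Hz. At least half of my recordings will probably miss that mark.

I will use 400 ms broadband bursts at 80 dB SPL, gaps of 40–1280 ms and 4 s sweeps, taking the EPSP's steepest rise as strength. Quiet cells should lose around 40%, and I expect recovery on the order of 200 ms. Since the strain difference is thinly documented, my first recordings must confirm a usable dip. The modelers will get each cell's spontaneous rate with its fit, so they know which conditions the estimate describes.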